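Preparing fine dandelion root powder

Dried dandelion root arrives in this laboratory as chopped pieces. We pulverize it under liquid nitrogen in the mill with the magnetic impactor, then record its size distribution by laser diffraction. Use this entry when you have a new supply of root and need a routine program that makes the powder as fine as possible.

1. Mill equal portions at 8, 10, 12 and 15 per second, each for four 3-minute cycles. Full speed can double particle diameter relative to a middle setting.
2. Keep the rate with the smallest surface-weighted mean, D[3,2]. Settle this first, because added time may never make up for excessive speed.
3. Recheck it and the settings on either side using fresh portions, since this behavior is not widely verified.
4. Adjust time last, stopping where size levels off, because further grinding wastes nitrogen and can coarsen the powder.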